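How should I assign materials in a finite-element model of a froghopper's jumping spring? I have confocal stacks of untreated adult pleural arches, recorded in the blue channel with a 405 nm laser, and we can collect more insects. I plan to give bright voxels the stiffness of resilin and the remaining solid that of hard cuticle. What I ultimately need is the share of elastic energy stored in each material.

Those stacks arise from autofluorescence, which chitinous cuticle also emits in blue at 405 nm. Your mesh would therefore make some stiff cuticle rubbery, distorting the energy shares.

Image new arches after an overnight soak in 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100. Define resilin elements from the dye (488 nm excitation, 520–580 nm emission), suppressing background against an unstained control. Define cuticle elements from the remaining autofluorescent material (405 nm excitation, 410–465 nm emission). The dye isn't chemically specific, so check it against ultraviolet photographs taken before staining.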